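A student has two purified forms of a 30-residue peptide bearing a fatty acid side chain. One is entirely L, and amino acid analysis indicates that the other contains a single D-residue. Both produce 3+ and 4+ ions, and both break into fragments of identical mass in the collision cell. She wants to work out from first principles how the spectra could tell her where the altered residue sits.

Inversion preserves mass, so only competition between cleavages can change. Intensities also scale with loading, so divide each by the matched fragment total, then subtract the reference value.

Cleavage tends to increase one or two bonds C-terminal to a central D-residue. Because y(n) follows residue 30 − n, the strongest significant y²⁺ gain implicates roughly 30 − n or 29 − n.

Charge cannot be derived this way. Lower proton mobility suggests 3+, yet 3+ can fragment fully and conceal the site. Isolate 4+, checking with a known central epimer because evidence is thin.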